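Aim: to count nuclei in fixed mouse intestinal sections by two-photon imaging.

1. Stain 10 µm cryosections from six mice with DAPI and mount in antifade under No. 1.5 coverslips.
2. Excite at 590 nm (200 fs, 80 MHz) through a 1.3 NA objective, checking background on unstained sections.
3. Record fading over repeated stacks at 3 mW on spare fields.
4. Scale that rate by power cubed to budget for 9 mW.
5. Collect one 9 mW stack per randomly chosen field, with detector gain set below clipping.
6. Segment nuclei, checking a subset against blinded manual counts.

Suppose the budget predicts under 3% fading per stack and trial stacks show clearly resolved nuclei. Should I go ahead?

Two photons at 590 nm deliver about the energy of one at 295 nm, which is well above DAPI's main absorption band and close to where proteins and DNA absorb. That raises the possibility of autofluorescence and of photochemistry different from that under the usual near-infrared excitation. Your unstained sections address background, however, and DNA damage has no biological consequence in fixed tissue unless it spoils the image.

The cubic scaling is the least certain step. Bleaching can involve further absorption from excited states, so its exponent need not be the same across dyes, wavelengths or powers. Tripling the power gives a factor of 27 under your assumption, but 81 for a fourth-power dependence and 243 for a fifth. A 3% budget would then become roughly 9% or 25%. That would matter for measuring DNA content or following a field over time. You are taking one stack per field and counting bright objects, though, and the loss accumulates during acquisition, so even those figures should leave nuclei detectable. The clearly resolved trial stacks support this more directly than the extrapolation does.

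Outright optical damage also seems unlikely. At 9 mW and 80 MHz, each pulse carries roughly 0.1 nJ, which should be below the breakdown threshold at this focus, and serious damage would be apparent in the trials. Scattering at the shorter wavelength should be modest through only 10 µm of mounted tissue.

Crowded crypt nuclei could merge during segmentation, which is probably a larger source of counting error than fading. Your comparison with manual counts tests for that, and keeping the detector below clipping preserves the boundaries.

I would go ahead as planned. The true fading may exceed the budget, but I am fairly confident that the risk of it materially changing single-stack nuclear counts is low.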